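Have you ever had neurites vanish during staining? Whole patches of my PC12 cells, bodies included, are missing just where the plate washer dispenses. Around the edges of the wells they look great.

The washer jet is almost certainly stripping the cells off, since whole cells are missing exactly where it dispenses. Differentiated PC12 cells attach weakly and peel away in patches.

Use the slowest dispense rate, aim at the wall, and raise the aspiration height to leave about 50 µL in a 96-well plate. Fix before any washing by adding an equal volume of warm 8% formaldehyde to the medium for 15 to 20 minutes.

To confirm, wash a few wells gently by hand and compare them with machine-washed wells, checking by phase contrast after each step. If hand-washed cells lift too, improve the coating with collagen IV or poly-D-lysine plus laminin. If only the machine strips them despite gentler settings, use a multichannel pipette throughout.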